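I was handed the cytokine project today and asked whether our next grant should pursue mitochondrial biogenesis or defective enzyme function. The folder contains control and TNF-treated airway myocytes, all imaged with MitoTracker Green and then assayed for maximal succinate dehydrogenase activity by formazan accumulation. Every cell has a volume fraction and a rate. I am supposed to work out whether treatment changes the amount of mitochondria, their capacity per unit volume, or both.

My recommendation hangs on rate divided by volume fraction, so I need to trust the rates. I can't yet. An ordinary 15-minute load of 200 nM MitoTracker Green can suppress this enzyme's measured activity, even after washing and with an artificial carrier bypassing the respiratory chain.

Would that cancel between groups? It would only if both lost the same proportion, which I don't know. Unequal inhibition could look like an enzyme defect, and I have no established factor to correct it.

I'll request control and treated sister cultures, each split into unlabelled, dye-loaded and matrix-targeted GFP dishes, and assay 20–30 cells per group. The unlabelled dishes will give native capacity and reveal the dye bias in each condition. GFP should leave activity intact, but support for that is slim enough that I want to see it here.

If it passes, I'll rebuild the ratios entirely from GFP cells, imaging and then assaying each one. Borrowing old volumes could fake a change in mitochondrial content, because GFP tends to read higher. The grant decision should wait for those ratios.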